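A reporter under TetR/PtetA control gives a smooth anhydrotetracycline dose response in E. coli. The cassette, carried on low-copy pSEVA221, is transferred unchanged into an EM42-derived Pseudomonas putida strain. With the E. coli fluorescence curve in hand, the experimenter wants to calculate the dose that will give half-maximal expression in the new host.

Repression has only been demonstrated in E. coli. In this P. putida background, the cassette can be almost fully on uninduced, despite low copy number.

Measured fluorescence is autofluorescence plus reporter signal, so cytometry medians give fold induction = (induced − empty vector)/(uninduced − empty vector). Without repression, numerator and denominator match. Expect about one, leaving no half-maximal dose to find.

Evidence is thin, and other Tet designs, even identically named ones, are inducible here. Measure your exact construct in both hosts after two hours with zero and full inducer. Titrate only if the peaks separate.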